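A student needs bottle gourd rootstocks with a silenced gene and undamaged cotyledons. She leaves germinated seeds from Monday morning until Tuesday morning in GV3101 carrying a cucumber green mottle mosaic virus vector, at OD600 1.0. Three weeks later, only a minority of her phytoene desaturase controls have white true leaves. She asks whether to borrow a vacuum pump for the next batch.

Her seeds spent a whole day at a density meant for leaf infiltration.

1. Why does that matter? Long soaks favour dilute suspensions, and 1.0 can forfeit roughly three quarters of the attainable silenced seedlings. The mechanism is unproven.

2. What should she change first? She should dilute to OD600 0.4. Stock volume equals final volume × 0.4 ÷ stock OD600. Evidence for that exact optimum is limited, so she should also check densities on either side.

3. Does she need the pump? She probably does not, because a dilute one-day soak alone can silence most seedlings.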